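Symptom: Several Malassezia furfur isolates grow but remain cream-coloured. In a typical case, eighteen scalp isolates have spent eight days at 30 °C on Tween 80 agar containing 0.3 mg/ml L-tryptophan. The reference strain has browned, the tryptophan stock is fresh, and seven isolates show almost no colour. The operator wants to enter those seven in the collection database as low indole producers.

Likely cause: The agar may be hiding their capacity. At up to 0.5 mg/ml tryptophan, some capable strains barely colour on it, so a brown reference does not validate the pale results. Pigmentation also responds to carbon and inorganic sulfur. The agar's lack of added sulfur is a plausible but unproven explanation.

Remedy: Replate all isolates on peptone-free mDixon, containing per litre 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Add no peptone or ammonium. Use 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, and include uninoculated blanks. On days 4 and 8, score colonies and surrounding agar against the tryptophan-free controls, ranking before colour saturates.

Retest pale isolates for about ten days on a glucose, salts and lipid medium containing sulfate. Browning there means the phenotype depends on the medium. Record a low producer only if it grows comparably, stays pale on both bases and is low by LC-MS or an aryl hydrocarbon receptor reporter.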